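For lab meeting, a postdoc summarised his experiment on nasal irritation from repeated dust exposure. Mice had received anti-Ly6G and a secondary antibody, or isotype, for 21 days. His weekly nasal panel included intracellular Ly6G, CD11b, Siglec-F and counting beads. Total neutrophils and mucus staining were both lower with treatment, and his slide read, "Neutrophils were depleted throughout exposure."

That slide may claim the loss of cells that largely remained. Sustained removal of Siglec-F+ neutrophils can lower the total even while Siglec-F− neutrophils respond erratically. Reports conflict, so he should test this directly.

He should partition his neutrophil gate by Siglec-F and show, for each subset at each week, 100 × (1 − treated/control), using mean absolute counts from that week and adding confidence intervals. The mucus change implicates whichever population fell, without proving that it acted alone, since the antibody binds both.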